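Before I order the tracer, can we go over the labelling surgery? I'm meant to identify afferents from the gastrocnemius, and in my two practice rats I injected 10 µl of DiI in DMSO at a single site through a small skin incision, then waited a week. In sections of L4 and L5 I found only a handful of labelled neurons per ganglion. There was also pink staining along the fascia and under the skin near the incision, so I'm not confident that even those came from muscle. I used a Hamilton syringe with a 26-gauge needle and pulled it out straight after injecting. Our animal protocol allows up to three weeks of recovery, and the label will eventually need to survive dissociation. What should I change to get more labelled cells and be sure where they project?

Your main problems are probably leakage along the needle track and too little muscle exposed to dye, with the short wait also contributing. Keep DiI, which survives dissociation well.

Open the skin enough to see both heads of gastrocnemius, leaving their fascia intact. Divide the same 10 µl of 1 to 2% DiI, fully dissolved, among five to eight sites using a 30 to 33 gauge needle or glass pipette. Advance a few millimetres along the fibres, staying shallow enough to avoid soleus. Inject each deposit over about 30 seconds and wait a minute before withdrawing. Shield the surrounding tissue with Parafilm, then blot, rinse and check for leaks before closing. Allow two weeks, or three if labelling is faint.

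Pilot this in two rats, collecting L4 to L6 and inspecting the skin and neighbouring muscles for fluorescence. Exclude animals with obvious spread. If your protocol permits, put the same dose onto intact fascia in a control leg, then rinse as usual, which should label very few cells. Fast Blue in the overlying skin can also flag cutaneous afferents. Expect only a small minority of neurons to label even when everything works.

Check your histology too, because detergents, alcohols and some mountants extract DiI. View fresh cryosections in PBS. If counts remain low, try fluorescent WGA, harvesting after about three days.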